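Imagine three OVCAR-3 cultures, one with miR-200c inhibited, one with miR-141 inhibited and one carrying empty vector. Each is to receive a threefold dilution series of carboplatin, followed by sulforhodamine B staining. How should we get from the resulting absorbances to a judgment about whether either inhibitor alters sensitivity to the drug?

Collect absorbances after 120 hours of exposure as well as 72. The stain measures protein present at fixation, so relative signal is S(c,t) = treated(c,t)/untreated(t), for concentration c and time t. Setting S = 0.5 gives an IC50 that depends on t. Fold resistance, R(t) = IC50(inhibited,t)/IC50(vector,t), can therefore depend on time too, and R(72) does not determine R(120).

For either inhibitor, carboplatin's R(72) is about one while R(120) exceeds ten, even though paclitaxel resistance shows by 72 hours. Calculate both ratios, and judge each inhibitor with R(120) in hand.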